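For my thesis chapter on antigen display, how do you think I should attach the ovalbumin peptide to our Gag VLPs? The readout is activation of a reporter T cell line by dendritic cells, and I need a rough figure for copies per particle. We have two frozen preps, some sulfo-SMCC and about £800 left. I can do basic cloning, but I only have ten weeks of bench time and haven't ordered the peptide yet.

I'd use your sulfo-SMCC with a cysteine-bearing peptide, checking early that it reaches the VLPs. It suits your existing preps and timescale, whereas a Gag fusion needs new production and puts the antigen inside the particle.

First confirm which epitope your reporter sees: OVA 257 to 264 for B3Z or OT-I types, or 323 to 339 for OT-II types. Order about 5 mg at 95% purity this week, with an N-terminal cysteine and a few native flanking residues so that it needs processing. Get a small fluorescent batch too. Allow two to four weeks, and try to keep £250 for columns and assay reagents.

Pilot on part of one prep. Exchange into amine-free PBS at pH 7.2, and react roughly 0.5 to 1 mg/ml protein with 0.1, 0.3 and 1 mM sulfo-SMCC for 30 minutes at room temperature. Dissolve the crosslinker freshly in water, as salt hinders it. Desalt, immediately add 50 to 100 µM peptide, and leave for two hours. Quench with cysteine, purify by SEC, and keep the highest dose that doesn't aggregate the particles.

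For copy number, measure the fluorescent conjugate in detergent against a peptide standard curve, subtract a no-crosslinker control, and divide by the NTA particle count. Without NTA, estimate particles from Gag, assuming about 2,500 copies each for HIV-1. Report an approximate average for the whole prep, since amine coupling can put nearly everything on a minority of contaminating vesicles, which could then drive your T cell signal too. Your preps may differ, so fix, permeabilise and immunostain the fluorescent pilot for Gag, then compare peptide signal on Gag-positive and Gag-negative spots.

Your most important T cell control is VLPs plus peptide without crosslinker, purified identically, because traces of free peptide can activate strongly. Also include unconjugated VLPs, a free peptide titration, the minimal epitope as a positive control, and wells without dendritic cells. If you can, conjugate mock-transfection vesicles at your prep's vesicle concentration, to see whether they alone explain the loading and activation.

Establish the cell assay while the peptide ships, conjugate in weeks four and five, and leave the rest for three repeats and the second prep. If coupling fails or mostly hits vesicles, a lipidated peptide inserted into the envelope is the quickest fallback, though it needs the same check. A Gag fusion is better if delivery matters more than surface display, and a genetically membrane-anchored epitope if display is essential, but start that cloning now if you want it as insurance.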